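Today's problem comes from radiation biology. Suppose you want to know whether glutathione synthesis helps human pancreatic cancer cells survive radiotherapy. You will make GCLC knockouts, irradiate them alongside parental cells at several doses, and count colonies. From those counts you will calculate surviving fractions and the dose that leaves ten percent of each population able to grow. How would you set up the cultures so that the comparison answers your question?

Look first at the denominator. Every surviving fraction is divided by the plating efficiency of unirradiated cells, so you need knockouts that form colonies at zero dose. Without supplements, most GCLC-null pancreatic cancer cells in culture die within three to four days.

You might reach for vitamin E, since GPX4 uses glutathione to hold off ferroptosis. But vitamin E does not rescue these cells, and neither does N-acetylcysteine. Their lipid hydroperoxides show no significant rise. About half of the death depends on caspases, and the remainder is unexplained.

So prepare DMEM with 7.5% FBS, and add 3 mM reduced glutathione, freshly dissolved in water, plus 100 µM β-mercaptoethanol. You need both. Glutathione alone gives you four days of growth and then almost no colonies. Sort single cells into this medium 24 hours after transfection, grow them at 37 °C in 5% CO2, and verify clones by immunoblotting and sequencing. Death is largely prevented, although the cells grow slowly and remain depleted of glutathione.

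Results differ between labs, so test your clones next. Give them no supplement, the pair, or 10 µM vitamin E for 72–96 hours, then stain with propidium iodide. Include an xCT knockout to prove the vitamin E is active. Should vitamin E rescue your GCLC clones, confirm lipid peroxidation with BODIPY C11 and add ferroptosis protection. Should neither treatment work, screen other media by colony formation. Expect only the pair to rescue.

Now establish your baseline by plating 1,000–3,000 cells per 60 mm dish and staining replicate dishes with 5% Giemsa on days 10 and 17. Divide colonies by cells plated, and normalize each irradiated group to its own unirradiated control. Thiols can affect radiation responses, so the genotypes must share a medium. Run both, at every dose, in fresh glutathione plus β-mercaptoethanol.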